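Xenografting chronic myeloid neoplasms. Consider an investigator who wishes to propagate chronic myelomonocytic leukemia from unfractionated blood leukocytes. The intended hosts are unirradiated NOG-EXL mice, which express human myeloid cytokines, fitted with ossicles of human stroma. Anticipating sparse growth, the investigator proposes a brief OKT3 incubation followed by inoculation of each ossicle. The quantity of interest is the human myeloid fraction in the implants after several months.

T-cell control achieved by one route should not be presumed for another. In unirradiated NSGS mice receiving poorly engrafting AML, OKT3 pretreatment is effective intravenously, yet permits T-cell expansion in approximately half of samples placed in ossicle or bone. Graft-versus-host disease may then pre-empt the measurement. Whether this extends to other diseases and cytokine-expressing strains is unproven, but the AML procedure is the sensible place to begin.

Ossicles are matured for 6–8 weeks. Leukocytes are held for 15–30 minutes with OKT3 at 1 µg per million and infused unwashed, at 0.4–1.0 million per animal. Human CD3+ and myeloid populations are reported separately, since total human CD45 conflates them.

Published experience varies between laboratories, which makes an in-house check necessary. A single T-cell-rich preparation is shared between intravenous and intra-ossicle groups of 3–5 mice, with blood CD3 measured every 2–4 weeks and implants compared at harvest. Where direct inoculation is indispensable, physical T-cell depletion is the first measure to try. Where the antibody is used alone, the study should proceed intravenously.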